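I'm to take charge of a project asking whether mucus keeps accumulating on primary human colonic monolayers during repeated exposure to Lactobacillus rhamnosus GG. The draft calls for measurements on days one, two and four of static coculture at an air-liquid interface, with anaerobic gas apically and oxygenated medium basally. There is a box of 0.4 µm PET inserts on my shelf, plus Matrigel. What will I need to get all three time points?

That box won't even get me to day one. The sheets would reassure me in air, turn patchy under anaerobic gas, and mostly die or lift off within a day of inoculation.

I need 8 µm PET (100,000 pores/cm²) with anchored collagen. Anchoring takes 5 minutes of plasma, an hour of 5% aqueous 3-aminopropyltriethoxysilane, a wash, 30 minutes of 1% glutaraldehyde, and air-drying. Next I'll gel 200 µL of neutralized collagen I at 1 mg/mL in a 12 mm mold on the membrane, allowing 30 minutes at 37 °C. Once unmolded, it dries at 40 °C for 5 hours or more. Then I rinse with water, mount it on an oxygen-impermeable insert, disinfect, rinse, and coat with 1% Matrigel. The film might work by softening the surface or simply by holding cells better, but I need it either way for confluence on these pores.

How long does that buy me? Day one is covered. Day two requires washout and reinoculation and brings more cell death, and viability appears to fall beyond that. I'll drop day four and measure on the first two days.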